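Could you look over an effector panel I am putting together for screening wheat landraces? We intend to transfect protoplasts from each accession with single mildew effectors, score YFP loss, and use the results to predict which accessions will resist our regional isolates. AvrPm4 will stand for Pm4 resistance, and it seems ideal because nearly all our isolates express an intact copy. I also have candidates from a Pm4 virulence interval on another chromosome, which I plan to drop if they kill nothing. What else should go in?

Add wells that combine AvrPm4 with those candidates before you drop any. A response to AvrPm4 shows recognition, but isolates carrying it can still be virulent. Natural virulence on Pm4 maps mainly to a suppressor, SvrPm4, which gives no death with Pm4b alone. Your panel would discard it and overpredict resistance.

Start in protoplasts stably overexpressing Pm4b, and verify that AvrPm4 reduces YFP. Then test each candidate's virulent-isolate and avirulent-isolate alleles, both alone and with AvrPm4, keeping total DNA constant with GUS plasmid. Retain any gene whose virulent allele preserves more fluorescence than AvrPm4 only. For reference, SvrPm4 from GBR_JIW2 reduces death, whereas the CHE_96224 version does not.

Next, genotype your regional isolates at SvrPm4. Carriers of the GBR_JIW2 allele are virulent on both Pm4a and Pm4b, although the link during infection is genetic, and direct suppression remains unproven for Pm4a or other variants.

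Use single effectors to find accessions that recognise AvrPm4, but recommend them for your region only after checking the local SvrPm4 alleles and confirming resistance on leaves.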